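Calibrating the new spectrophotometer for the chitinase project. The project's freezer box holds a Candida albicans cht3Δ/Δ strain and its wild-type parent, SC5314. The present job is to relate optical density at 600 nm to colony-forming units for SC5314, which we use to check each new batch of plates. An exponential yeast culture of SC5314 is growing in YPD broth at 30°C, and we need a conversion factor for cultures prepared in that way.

The usual approach is to dilute and plate the broth culture, and its weakness is that attached cells produce a single colony. That becomes serious for cht3Δ/Δ, which forms chains in YPD broth and should be harvested from Winge agar when separate cells are needed. This calibration uses only the wild type, which makes Cht3 and separates normally, so follow the ordinary procedure.

1. Use the existing YPD culture, because the calibration should match the conditions in which it will be applied.
2. Vortex it and read several dilutions against a medium blank. Mixing corrects for settling, and the series reveals the instrument's linear range.
3. Make tenfold dilutions in PBS and spread 0.1 mL portions in triplicate, so that at least one dilution gives countable plates.
4. Incubate at 30°C for one to two days. Multiply the mean colony count by the dilution factor and divide by 0.1 mL to obtain CFU per milliliter.
5. Divide by the culture's dilution-corrected optical density. Label the factor with the strain, medium and growth phase, since it will not transfer to the mutant.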